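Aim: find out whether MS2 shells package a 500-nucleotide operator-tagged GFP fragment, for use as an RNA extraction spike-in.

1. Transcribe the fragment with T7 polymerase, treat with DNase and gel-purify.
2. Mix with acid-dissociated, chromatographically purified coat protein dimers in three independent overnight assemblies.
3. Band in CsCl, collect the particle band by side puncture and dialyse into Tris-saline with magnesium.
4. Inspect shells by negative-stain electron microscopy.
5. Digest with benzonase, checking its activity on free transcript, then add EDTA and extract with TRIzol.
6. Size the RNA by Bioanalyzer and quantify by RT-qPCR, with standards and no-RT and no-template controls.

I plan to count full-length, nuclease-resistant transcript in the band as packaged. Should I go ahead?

The main way to overcall packaging would be to count RNA that merely accompanies the shells. Free RNA is much denser than MS2 particles in CsCl and should separate from them, while the high salt weakens electrostatic binding to their outer surfaces. Any transcript still attached outside then faces benzonase.

That digestion could fail if caesium salt remained or magnesium were missing, but dialysis into Tris-saline with magnesium addresses both, and the free-transcript check confirms activity. The opposite risk is that benzonase destroys packaged RNA when the shells are opened. EDTA removes its cofactor and TRIzol denatures it, so appreciable loss at that stage is unlikely.

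Coat protein might also protect RNA without enclosing it. A dimer bound to the operator, however, covers only a short hairpin and would not preserve 500 nucleotides. Irregular aggregates could shield more, but they are unlikely both to band with the particles and to keep whole transcripts intact, and extensive aggregation should be visible by microscopy. A short qPCR amplicon alone could count fragments, which is why the Bioanalyzer sizing matters.

Other nucleic acids are unlikely to mislead. Template DNA is addressed by DNase, gel purification and the no-RT control. RNA carried over with the coat protein should be largely removed by acid dissociation and chromatography, and would not amplify as GFP. Coat protein can encapsidate RNA without an operator, but that would matter only for a claim of operator specificity. A spike-in simply needs its RNA to be enclosed, and some empty shells would not undermine that finding.

None of these risks is substantial enough to justify a change, so go ahead as planned. Full-length, nuclease-resistant transcript from a band containing intact shells can be counted as packaged with high confidence.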